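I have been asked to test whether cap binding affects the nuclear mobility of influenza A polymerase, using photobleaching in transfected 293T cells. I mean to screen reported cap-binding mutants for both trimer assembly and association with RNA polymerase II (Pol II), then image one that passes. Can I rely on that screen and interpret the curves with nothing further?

For detecting lost Pol II association, yes. For proving that I have removed cap binding, no.

The screen addresses a real defect. In 293T cells, and for a minimum of one strain, F363A assembles normally, holds over fivefold less Pol II and moves around fourfold faster. The lost association probably accounts for some of that speed, though other PB2 contacts might suffer too. F404A looks like wild type on all three counts. However, it also supports full cap-dependent reporter expression in another background, so its ordinary mobility might only reflect residual binding.

That gives me the following order of work.

1. At 42 h, I isolate wild-type and mutant complexes by the affinity tag on PB1, carrying a mock through as well.
2. I probe for PB2 and serine-5-phosphorylated Pol II. A shortfall in either means I cannot credit a mobility change to cap binding and need an independent mutant.
3. I test the survivors against wild type in a direct cap-binding assay and a minigenome reporter. Both activities must be lost in my own construct.
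4. If I need replacements, H357A/E361A is worth trying. In the background where F404A stays active, it gives no reporter expression, whereas E361A alone keeps a little under half. Neither has been shown to have normal Pol II association or mobility, so neither skips the screen.
5. I image PB1-GFP trimers at 24 h without nucleoprotein or viral RNA, using PB1-GFP plus PA as my fast reference. I bleach 1.4 µm², taking five frames before and 70 after, 0.39 s apart.
6. I analyse normalised recovery from about 30 cells per condition in three transfections. Wild type should be near 0.1 µm²/s and the dimer near 0.9. Curves alone cannot separate a fast trimer from a dimer, so I read them beside the PB2 blot.

I will keep the screen, add the two functional assays, and image only a mutant that clears them all.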